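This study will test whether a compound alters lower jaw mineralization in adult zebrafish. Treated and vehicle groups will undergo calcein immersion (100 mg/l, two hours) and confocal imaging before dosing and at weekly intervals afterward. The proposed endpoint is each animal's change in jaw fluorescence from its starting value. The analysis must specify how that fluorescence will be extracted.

Breeding tubercle caps on the jaw skin also take up calcein. Because they can darken overnight and regain stainability in 7–14 days, change from baseline could misrepresent bone.

A pilot will image several fish per arm from beneath and the side, repeating the stain a fortnight later if no surface discs or rows fluoresce. Any that do will be excluded if omitting them materially changes the readings. We will first try locating the skin boundary in each stack's orthogonal views and removing the epidermis before projection. The endpoint will use background-subtracted intensity within fixed bone landmarks.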